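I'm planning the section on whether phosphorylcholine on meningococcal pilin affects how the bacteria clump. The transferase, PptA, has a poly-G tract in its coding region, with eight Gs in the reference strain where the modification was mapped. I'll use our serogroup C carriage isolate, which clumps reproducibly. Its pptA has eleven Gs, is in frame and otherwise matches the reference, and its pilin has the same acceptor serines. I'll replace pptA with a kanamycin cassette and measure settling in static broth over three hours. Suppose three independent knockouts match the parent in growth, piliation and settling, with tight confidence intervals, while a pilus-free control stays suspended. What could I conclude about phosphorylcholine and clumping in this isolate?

Three independent knockouts make a chance secondary mutation or pilin variant an unlikely explanation for your result. Matching growth and piliation removes two obvious ways for an effect to be masked, and the suspended control shows that the assay detects loss of pilus-dependent clumping. With tight intervals, you could exclude a sizeable settling effect of the deletion, although a three-hour endpoint alone would say little about early kinetics.

To get from the gene to phosphorylcholine, though, the parent must carry the modification that the mutants lack. So far, that has been mapped in another strain, and you are inferring it in yours from sequence.

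Eleven Gs instead of eight preserves the frame and adds one glycine. That might be harmless, but it does not establish an active enzyme. A longer tract is also more prone to slippage, so the culture you assay could be largely switched off even though the sequenced sample was on. Conserved serines show that the acceptor sites exist, without showing what occupies them. PptA can also transfer phosphoethanolamine, so even an active enzyme would not guarantee phosphorylcholine in this background.

If the parent's pilin has little or none, you would be comparing two unmodified populations, and every result you describe would follow, including the tight intervals. The pilus-free control cannot reveal this, and complementing a knockout with no phenotype would not resolve it either. Resequencing the tract would address switching, but leave the chemistry unknown.

I would therefore conclude only that pptA is dispensable for settling in this isolate under these conditions, with the role of phosphorylcholine still open. Add one check, intact mass analysis of pilin from the parent and a knockout, using the cultures that go into the assay. If a substantial share of parental pilin carries phosphorylcholine and the mutant's does not, you can say that the modification makes no appreciable contribution to clumping as measured here. I am very sure the stronger claim needs that evidence, although your isolate may well turn out to be modified.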